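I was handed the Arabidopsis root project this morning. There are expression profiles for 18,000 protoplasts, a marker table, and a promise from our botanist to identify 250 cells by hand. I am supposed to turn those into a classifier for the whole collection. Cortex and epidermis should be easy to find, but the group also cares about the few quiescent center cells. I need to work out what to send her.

I should clear out doublets first and then give her whichever cells the model finds hardest. My instinct was to stay near the 75th percentile of uncertainty to spare her the junk. But on filtered data that tends to be worse than picking blindly, while the extreme end tends to be better. She can veto odd cells individually.

For a start, I will cycle through the root types, taking the unused cell with the highest mean marker expression until she has labeled 20. Then I will fit a random forest on 20 principal components and compute H = −Σ p log₂ p from each unlabeled cell's class probabilities. She labels the top ten, I refit, and we continue to 250.

I must check that quiescent center cells actually turn up, since the model could confidently lump them with their neighbors.

I do not know how much we will gain, or whether the advantage survives many leftover doublets. If I can get annotated roots, I will compare held-out balanced accuracy against equal-budget random picks over ten splits.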